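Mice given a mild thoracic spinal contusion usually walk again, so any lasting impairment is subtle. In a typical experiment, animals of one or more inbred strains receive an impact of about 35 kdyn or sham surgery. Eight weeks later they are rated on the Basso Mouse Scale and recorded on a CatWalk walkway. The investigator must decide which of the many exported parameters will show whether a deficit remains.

Let the strain determine the outcome. Uninjured A/J mice already look impaired, with a regularity index near 50% and abnormal print positions, so these customary measures can miss a mild injury. For A/J, make girdle support primary and four-paw support secondary. Print position is a candidate in C57BL/6 and BALB/c, alongside hindpaw base of support in the former and diagonal support and regularity in the latter.

Support is 100 × time on a paw combination / total time analyzed. The girdle combinations are both forepaws alone and both hindpaws alone.

Pilot sham and injured animals at the endpoint, demoting measures on which they look alike. Allow about 16 × (SD/difference)² mice per group for 80% power at two-sided α = 0.05. Average at least three uninterrupted crossings per plantar-stepping mouse, and test two-sided against concurrent shams of the same strain. Check speed adjustment, because slow walking increases multi-paw support. If Basso scores remain depressed while gait appears unaffected, suspect the readout.

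These rankings rest on limited evidence from young adult males at eight weeks, so confirm them in the pilot.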